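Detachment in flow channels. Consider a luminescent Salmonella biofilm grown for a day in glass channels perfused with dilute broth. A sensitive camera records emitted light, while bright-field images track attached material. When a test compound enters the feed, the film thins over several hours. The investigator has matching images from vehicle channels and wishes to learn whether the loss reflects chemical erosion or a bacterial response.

Such images arise whenever the matrix weakens enough for flow to carry cells away, whether the compound or the cells weakened it. Separating these causes requires reversible metabolic arrest. Preservative levels of sodium azide are unreliable for this purpose, because an established film may need about 6% (w/v) for 2 hours, at least thirty times more. An underdosed film can still respond and so mimic erosion.

Support for this dose is limited, and it must be recalibrated under flow. Perfuse separate channels with zero and 0.5–10% azide, imaging luminescence at 15-minute intervals. Adopt the least exposure that sustains background emission for the experiment's duration.

Next, supply pretreated channels with compound or vehicle, continuing azide in half of each set. At 2 and 4 hours, express attached biomass as a percentage of the matched vehicle value. Azide alone should leave the film in place. Detachment that returns only upon washout implicates active cells, whereas detachment during verified darkness suggests direct action.

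Azide is acutely toxic. Weigh it in a hood, and collect effluent as hazardous waste away from acids and metal plumbing.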